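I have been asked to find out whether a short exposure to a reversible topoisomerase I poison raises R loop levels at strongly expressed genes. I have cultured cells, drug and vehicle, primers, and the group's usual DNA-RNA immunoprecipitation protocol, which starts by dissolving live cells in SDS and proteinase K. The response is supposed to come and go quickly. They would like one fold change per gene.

My instinct is to harvest instantly, but what state is the DNA in at that moment? The poison is holding Top1 on a cleaved strand close to the hybrids I want. If I denature the enzyme then, the strand stays open, and the hybrid probably unwinds as I extract. Vehicle cells have few such openings, so matched handling would still leave me underestimating induction.

I therefore need resealing before lysis. I will remove the drug, rinse with PBS, and give every dish 15 minutes in plain medium at 37°C. Only afterward will I scrape into room-temperature lysis buffer. A hybrid-containing spike-in goes in before the antibody, and my fold change will be the locus-to-spike-in ratio of percent inputs in treated cells over that in vehicle cells.

Would an RNase H control warn me of the loss? No, it only tests the signal that remains. Since the mechanism is inferred and the interval is a starting guess, I will lyse extra dishes immediately for comparison. To establish that gains existed before washout, I would crosslink at the pulse's end and immunoprecipitate catalytically inactive RNase H1.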